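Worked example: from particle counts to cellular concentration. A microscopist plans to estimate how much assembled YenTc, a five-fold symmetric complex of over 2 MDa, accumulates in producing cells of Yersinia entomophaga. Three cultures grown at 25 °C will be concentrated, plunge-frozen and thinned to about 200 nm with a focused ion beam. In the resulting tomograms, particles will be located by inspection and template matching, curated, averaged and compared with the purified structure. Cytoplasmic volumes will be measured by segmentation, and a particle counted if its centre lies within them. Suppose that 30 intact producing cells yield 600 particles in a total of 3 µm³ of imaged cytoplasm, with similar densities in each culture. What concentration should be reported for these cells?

Let's put the number density up first: 600 particles in 3 µm³ is 200 per µm³. One cubic micrometre is 10⁻¹⁵ litres, so we have 2 × 10¹⁷ particles per litre. Dividing by Avogadro's number gives 3.3 × 10⁻⁷ mol/L. Each particle is one assembled complex, so five-fold symmetry adds no multiplier. Concentrating the culture packs cells closer together without changing what is inside them.

Now we ask whether a thin slice gives a fair count. The particles are a few tens of nanometres across, so some will be cut at the faces of a 200 nm lamella. Counting by centres avoids overcounting those, but milling damage could make some unrecognisable. If we missed everything within 15 nm of each face, we'd lose roughly 15%. A twofold error would require half the thickness to be unreadable, which is unlikely for such a large, distinctive object. We can check by plotting counts against depth and, if they fall near the faces, trimming both counts and volume to the interior.

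Could we be counting the wrong things? Template matching alone can pick up ribosomes, and an average can inherit the template's shape. But these complexes are visible individually and are being inspected and curated, so false picks are unlikely to reach the hundreds needed to change the estimate substantially.

We should report about 0.33 µM assembled YenTc, or 200 particles per µm³, in the cytoplasm of intact producing cells. Counting error alone is about 4%, with the final interval taken from variation among cells and cultures, and any missed particles would make the figure modestly low. It describes the producing cells, so a culture-wide average would also need the fraction of cells that produce the complex.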